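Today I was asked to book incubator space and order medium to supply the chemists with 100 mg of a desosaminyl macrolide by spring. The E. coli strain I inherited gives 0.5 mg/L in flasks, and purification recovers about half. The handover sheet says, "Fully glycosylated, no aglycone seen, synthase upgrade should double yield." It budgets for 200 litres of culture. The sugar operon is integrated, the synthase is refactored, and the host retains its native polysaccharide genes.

The arithmetic works, but 200 litres assumes that only the synthase can improve. I can't infer that from missing aglycone. Sugar genes can suppress overall polyketide output so that the little left is all converted. The booking depends on whether that happened here.

First I'll grow matched strains with and without the sugar genes. I need separate calibrations and spiked recoveries for the two compounds, because desosamine changes both MS response and extraction. After converting mg/L to molarity, I'll take R = (glycoside + residual aglycone) / (aglycone made without sugar genes). Its reciprocal tells me roughly how much room exists, though I mustn't book against it. With R near one, I'll keep the existing plan.

With R far below one, my main job is to stop the host consuming TDP-4-keto-6-deoxy-D-glucose. That means disabling rmlC, wecDE and vioAB wherever present and preserving rmlA and rmlB, which make it. A tenfold rise is plausible. At 5 mg/L and half recovery, I would need only 40 litres.

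A saturated detector would hide that gain, so I'll run each extract at the normal dilution and at ten and a hundred times more dilute. I want coverage from 0.25 to 15 mg/L, and up to 50 mg/L for combined changes.

Next I'll test additional sugar genes on a plasmid in the deletion background. Cutting expression to ease burden is no safe shortcut, as it can cost titre in an undeleted host. After that come a tuned editing thioesterase and native docking domains, each likely to add tens of percent.

Each change gets three biological replicates beside its parent and a fresh R, and absolute glycoside titre decides what stays. Support for these gains is limited to one system, with the mechanism unexplained. I'll therefore reserve space provisionally and fix the volume as 200 mg divided by the titre I actually measure.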